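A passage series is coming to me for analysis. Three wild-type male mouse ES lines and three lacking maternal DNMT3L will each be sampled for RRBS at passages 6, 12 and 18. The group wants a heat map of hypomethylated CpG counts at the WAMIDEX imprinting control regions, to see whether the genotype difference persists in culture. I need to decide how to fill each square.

A quick heat map would make Zac1 and Grb10 look less affected than they are from the first column onward. In RRBS of these cells, about half to nearly all their hypomethylated CpGs fall between or beyond the WAMIDEX intervals. Sampling three passages just reuses the same boundaries three times.

So I need to settle the rows before colouring them. I'll compare genotypes at passage 6, testing every CpG genome-wide that has at least 20 reads in all six lines. My starting cutoffs will be a difference of at least 25 percentage points and q ≤ 0.01.

Then comes the part that matters most. I'll view each locus with its gaps and flanks, and pick out adjoining hits that go from around 50% in wild type to very low in the mutants. I'll join or lengthen intervals to include them and log the edits.

Changing boundaries between columns would confuse the time comparison, so I'll fix the revised intervals at passage 6 and use them for all three passages.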